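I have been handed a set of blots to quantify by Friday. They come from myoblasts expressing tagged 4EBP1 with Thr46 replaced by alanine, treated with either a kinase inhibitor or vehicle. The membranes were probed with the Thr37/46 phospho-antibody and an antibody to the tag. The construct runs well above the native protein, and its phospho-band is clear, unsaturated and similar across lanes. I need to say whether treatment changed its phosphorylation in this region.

I would normally divide phospho-signal by tag signal, which can mislead with this antibody because molecules going from two phosphates to one remain visible. With wild-type protein, I would consider capturing the digested peptide and measuring each form against an isotope-labelled partner. But alanine at position 46 cannot be phosphorylated. Only Thr37 contributes here, and losing that phosphate loses the signal. Ordinary densitometry will therefore do. I will calculate phospho/tag, compare treated with vehicle across replicates, and, if they agree, report no detectable change at the construct's Thr37.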